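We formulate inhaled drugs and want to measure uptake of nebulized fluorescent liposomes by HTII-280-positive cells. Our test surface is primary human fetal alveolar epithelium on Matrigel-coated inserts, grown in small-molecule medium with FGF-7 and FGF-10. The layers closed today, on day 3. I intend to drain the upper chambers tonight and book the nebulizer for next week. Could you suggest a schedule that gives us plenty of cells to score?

Move the booking back, because draining tonight would leave fewer target cells. Type II cells accumulate after the layer closes, and they accumulate better under liquid. Keep medium in both chambers until day 14, changing it every two to three days. Then drain the top, continue the same medium below, and nebulize on days 21–28, once air has matured the junctions and surfactant production. If pressed, allow seven days submerged and seven in air. Evidence for these timings is limited, so compare HTII-280 counts with same-age spare inserts drained tonight.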